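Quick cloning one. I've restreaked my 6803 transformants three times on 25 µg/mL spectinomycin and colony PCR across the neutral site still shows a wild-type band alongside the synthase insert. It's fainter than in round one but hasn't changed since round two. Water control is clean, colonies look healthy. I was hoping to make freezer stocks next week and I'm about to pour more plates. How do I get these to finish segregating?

Raise the spectinomycin, since 25 µg/mL probably lets cells survive with only some chromosome copies converted. Pour plates at 50 and 100 µg/mL, adding the antibiotic once the agar has cooled to about 50 °C, and keep a few at 25 as backup.

Streak several independent clones to well-separated colonies, then screen 8 to 12 from the highest concentration that grows well. Expect one or two rounds of 7 to 10 days each. In parallel, you can passage in liquid BG-11 at 50 and then 100 before plating for singles. Include a wild-type PCR control and allow enough extension time for the insert. The shorter wild-type product amplifies preferentially, so you may be closer than the gel suggests.

If the band survives two more rounds, the synthase may be burdensome. Keep any inducible promoter off, use modest light, and try other transformants. Also sequence the small band or use a primer pair specific to the uninterrupted locus, since a similarly sized nonspecific product would never disappear. If a constitutive construct still won't segregate, move to an inducible promoter.

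Go ahead and freeze next week in 5 to 8% DMSO at −80 °C, labeled as partially segregated, and revive under selection. Replace those stocks once the wild-type band stays absent after a passage without antibiotic.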